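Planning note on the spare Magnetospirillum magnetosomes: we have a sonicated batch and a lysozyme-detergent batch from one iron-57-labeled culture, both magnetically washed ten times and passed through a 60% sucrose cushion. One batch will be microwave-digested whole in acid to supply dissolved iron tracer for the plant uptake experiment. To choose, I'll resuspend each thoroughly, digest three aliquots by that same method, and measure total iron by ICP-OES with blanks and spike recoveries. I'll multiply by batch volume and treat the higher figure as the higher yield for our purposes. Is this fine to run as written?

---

The unusual ingredient here is iron-57, so I first wonder whether ordinary iron standards will read it properly. ICP-OES measures electronic emission, and iron's isotope shifts are too small to matter on a routine instrument, so the response per atom is effectively unchanged. Reporting mass against natural iron would understate highly enriched material by about 2%, but both batches come from one culture and share that factor. It cannot change their ranking.

Next I ask whether total iron is the right meaning of yield. Sonication can break chains and detergent can strip membranes, which would matter if intact magnetosomes were the product. Here everything will be dissolved, and the assay uses the same digestion as the preparation. Iron from a damaged crystal is just as useful, and anything that resists digestion is missing from both the measurement and the tracer.

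Could unlabeled iron inflate one batch? Sonicator tips shed metal, but they are usually titanium alloy with little iron, and ten magnetic washes plus a cushion should leave little soluble reagent iron. I expect either contribution to be small beside the magnetite. Residual sucrose or detergent could alter the signal, but microwave digestion destroys most organic matter, and the spikes would reveal a meaningful matrix difference. Settling and magnetic clumping could make aliquots unrepresentative, though thorough resuspension addresses that and three separate digests will show the scatter.

I am confident that concentration times batch volume measures the quantity needed for this choice. Yes, run it as written.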